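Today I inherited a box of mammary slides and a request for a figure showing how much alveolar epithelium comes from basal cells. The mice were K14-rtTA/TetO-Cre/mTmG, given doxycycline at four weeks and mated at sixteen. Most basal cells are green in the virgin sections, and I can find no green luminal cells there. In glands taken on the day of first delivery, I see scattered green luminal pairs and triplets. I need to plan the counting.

A green pair could form if one luminal cell briefly made Cre during pregnancy and then divided. This driver can do that without doxycycline, so neither the twelve-week gap nor the virgin slides reassure me. Staining for K14 would miss an episode that has already ended.

What I need first, then, is tissue from never-induced females with all three transgenes, taken at first delivery. The evidence for leak is too slight for me to borrow a rate.

I'll count luminal clones per epithelial area in both groups, noting their sizes and the green share of luminal cells. With each mouse as a replicate, I'll calculate the induced mean minus the never-induced mean. Missing green basal neighbors would favor a luminal source, but finding them in such heavily labeled glands tells me little.

Any excess could still trace to rare luminal cells marked at four weeks. I'd follow it with near-complete luminal labeling and look for dilution in ducts and alveoli separately. For now, my legend will say that the clones probably reflect leak and do not demonstrate basal descent.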